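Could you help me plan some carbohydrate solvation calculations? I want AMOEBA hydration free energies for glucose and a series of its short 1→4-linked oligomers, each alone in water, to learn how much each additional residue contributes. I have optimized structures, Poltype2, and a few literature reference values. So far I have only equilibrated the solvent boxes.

The standard recipe scales hydroxyl oxygen quadrupoles to 0.6 or 0.7, but that adjustment comes from small alcohols and would distort your trend. Quadrupoles help represent lone pairs, so reducing them weakens hydrogen bonding at every hydroxyl. Expect glucose to come out 4–6 kcal/mol less negative than the common reference, with about 3 kcal/mol more lost per added residue at 0.7.

1. Derive the multipoles in Poltype2 using grid-based distributed multipole analysis. With another scheme, the expectations here need rechecking.
2. Retain 100% of each oxygen quadrupole, and add no hydrogen scaling. This is the decision that matters most.
3. Inspect the finished files against the unscaled values, because the reduction may be automatic. Undo a factor of 0.7 by dividing all affected components by 0.7.
4. Evaluate ΔG(hydration) = ΔG(electrostatic, vacuum) − ΔG(electrostatic, water) − ΔG(van der Waals, water), defining each term as the free energy of turning that interaction off. Use three replicates for uncertainties, as bootstrap estimates run small.
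5. Combine glucose's anomers as 36% α and 64% β, then compare with −25.5 kcal/mol.
6. Seek other support, because glucose's low volatility makes that reference uncertain. Glucose should form about 11 hydrogen bonds to water, counting donor–acceptor distances within 3.5 Å and angles above 145°. Donor lifetimes should be around 8 ps, and finite-size-corrected diffusion at 0.1 mol/kg should be near 6.6 × 10⁻¹⁰ m²/s. Hydration-shell structure is too insensitive to help.
7. Validate any α1→4 torsions separately against NMR estimates, since full quadrupoles leave them displaced.

Do not assume the improvement holds beyond about 0.5 mol/kg, as full quadrupoles worsen diffusion in concentrated solutions. Other sugars remain untested, so if you add any, try both 0.7 and 1.0 against independent data.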